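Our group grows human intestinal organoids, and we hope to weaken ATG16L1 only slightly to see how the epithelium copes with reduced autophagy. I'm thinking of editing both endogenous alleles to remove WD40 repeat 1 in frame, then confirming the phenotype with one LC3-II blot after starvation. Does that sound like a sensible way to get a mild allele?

A small deletion isn't necessarily mild. In HeLa knockouts expressing tagged ATG16L1, losing one repeat essentially abolishes canonical lipidation, while losing the whole domain permits it, with delayed induction and reduced basal turnover. Results differ between labs, and for edited organoids you should assume neither outcome.

Check by making both deletions and comparing them with unedited and knockout organoids. Blot LC3-II across 0–12 hours of starvation, with and without bafilomycin, and measure basal protein turnover by pulse-chase. Choose an allele as mild only if it outperforms the knockout on both measures while falling short of unedited organoids on at least one.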